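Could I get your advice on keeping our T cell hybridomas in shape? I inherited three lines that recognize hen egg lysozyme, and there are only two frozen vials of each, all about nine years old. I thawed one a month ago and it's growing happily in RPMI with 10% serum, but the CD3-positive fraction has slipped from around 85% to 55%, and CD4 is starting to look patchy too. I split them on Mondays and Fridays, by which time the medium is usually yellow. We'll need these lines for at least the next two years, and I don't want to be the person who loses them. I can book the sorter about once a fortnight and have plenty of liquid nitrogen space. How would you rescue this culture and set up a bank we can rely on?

Sort the CD3-high, CD4-high cells at your next booking, and freeze five vials of the current culture now as insurance. Hybridomas shed chromosomes, and the negative variants often outgrow the rest, so better feeding alone is unlikely to restore the line. Test for mycoplasma before banking.

Collect a bulk population plus two or three 96-well plates of single cells in 20% serum. Anti-CD3 can activate and kill hybridomas, so stain cold with minimal antibody. If recovery is poor, sort on CD4 alone or use limiting dilution at 0.5 cells per well. After 10 to 14 days, screen for CD3, CD4 and IL-2 release across a lysozyme titration, since staining doesn't guarantee function. Keep the best three clones, and thaw the remaining original vial only if none responds.

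Freeze about 10 master and 20 working vials of the best clone, plus a few of each backup, at 3 to 5 million cells per vial in 90% serum and 10% DMSO. Test a thawed vial and divide the bank between two tanks. Then do the other lines one at a time, freezing within days of thawing.

Yellow medium means they are overgrowing, so split Monday, Wednesday and Friday, staying below about a million cells per ml. Replace cultures from the bank every four to six weeks, or sooner if CD3 drops below 90%.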